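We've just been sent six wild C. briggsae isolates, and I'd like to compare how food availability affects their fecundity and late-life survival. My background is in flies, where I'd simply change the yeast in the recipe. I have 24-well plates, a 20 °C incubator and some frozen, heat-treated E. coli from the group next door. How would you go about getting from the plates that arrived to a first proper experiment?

Use bacterial concentration as your yeast equivalent, but establish healthy stocks first.

- Chunk each isolate onto NGM with live OP50, bleach to clean, and freeze stocks. Grow three well-fed generations at 20 °C.
- Pilot the neighbours' food, since heat-killed bacteria can support growth poorly. Even halving an adequate ration can arrest C. elegans larvae as dauers, so restrict larvae only after checking that each isolate matures on that ration. Raise synchronised worms on live OP50, then wash late L4 hermaphrodites into S medium with antibiotics at OD600 0.3, 1 and 3. Use 0.5 mL per well, humidified and gently shaken.
- For fecundity, transfer 12 individually housed worms per condition daily until laying ends, counting larvae two days later.
- For survival, keep ten per well, transferring away from progeny and recording internal hatching separately.

Then run three independent blocks containing every isolate, with about 60 survival worms per condition. If broods are poor throughout, use live OP50.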